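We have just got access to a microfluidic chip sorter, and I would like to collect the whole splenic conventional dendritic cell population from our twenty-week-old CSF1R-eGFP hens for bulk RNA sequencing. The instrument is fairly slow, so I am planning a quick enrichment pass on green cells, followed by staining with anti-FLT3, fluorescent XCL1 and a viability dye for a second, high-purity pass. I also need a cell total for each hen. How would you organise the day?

Stain before the first pass, and base both passes on FLT3 and XCL1. Enriching on green would send genuine cDCs to waste, where the second pass cannot recover them. Some have little or no eGFP even though their surface CSF1R matches the others. Expect around 20% in young birds. Such cells occur at your hens' age too, but their share is poorly established, so measure it individually.

First, count the viable cells in each preparation and record a stained, unenriched aliquot, triggering on scatter. Gate leukocytes broadly, then singlets and live cells, as dead ones bind XCL1. Across all those cells, outline the distinct FLT3-high XCR1-positive population, using a tube without XCL1 to position the XCR1 boundary. Its share of live singlets, multiplied by your viable count, gives that hen's total.

Then enrich with a generous gate around this population and purify with the strict one. Collect green and non-green cells together, so the RNA represents all cDCs.

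Afterwards, compare their eGFP with non-transgenic spleen. If every collected cell is green, inspect the sort settings for a leftover reporter requirement.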